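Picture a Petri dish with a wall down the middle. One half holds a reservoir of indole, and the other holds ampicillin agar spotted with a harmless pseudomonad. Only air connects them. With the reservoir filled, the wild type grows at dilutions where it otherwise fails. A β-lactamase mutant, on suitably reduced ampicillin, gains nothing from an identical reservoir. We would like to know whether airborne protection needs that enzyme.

One reservoir strength tests one exposure, and a mutation can raise or lower the exposure that works. So give each strain a series of loadings, including zero and amounts below and above the original, in separately sealed dishes. Keep antibiotic inhibition matched, divide counts by antibiotic-free counts at each loading, and compare with zero indole. Repeatable protection anywhere rules out a strict requirement. Only a flat response across tolerated loadings, rescued by complementation, supports one within that range. Evidence for such shifts is qualitative, so find their direction by measurement.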